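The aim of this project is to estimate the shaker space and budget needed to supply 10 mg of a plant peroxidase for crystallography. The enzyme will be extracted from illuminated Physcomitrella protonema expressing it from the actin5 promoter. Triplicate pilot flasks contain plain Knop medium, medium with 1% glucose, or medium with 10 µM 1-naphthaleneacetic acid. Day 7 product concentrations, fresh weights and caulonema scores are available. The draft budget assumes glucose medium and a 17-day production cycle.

The base estimate will use sugar-free medium. Over a cycle this long, 1% glucose can cut product per gram by roughly an order of magnitude without appreciably increasing biomass. A budget extrapolated from the first week could therefore provide far too few flasks.

All pilot arms will continue through day 17, with nitrate, fresh weight and tissue product measured every three or four days. For each flask and date, yield Y will equal milligrams of enzyme per gram multiplied by grams of harvestable fresh tissue. Caulonema scores will be excluded from the forecast, because glucose and auxin both raise them while having opposite effects on production. The auxin arm will be judged on Y, since reduced growth may offset part of its benefit.

At each condition's measured peak, the required flask count will be 10 mg divided by the product of mean Y and fractional purification recovery, rounded up. Space and cost will follow from that count and the culture duration.

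Evidence across proteins is lacking, so glucose will be reconsidered if it outperforms its sugar-free control at harvest.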